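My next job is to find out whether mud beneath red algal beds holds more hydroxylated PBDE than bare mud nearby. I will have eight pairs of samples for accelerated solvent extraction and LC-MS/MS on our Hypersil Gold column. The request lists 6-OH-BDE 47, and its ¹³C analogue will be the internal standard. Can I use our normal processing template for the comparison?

The case I remember needing a special template is 6'-OH-BDE 100 in sediment, with this same extraction and column. There, native and label both show an additional earlier peak, and the areas get summed before division. That is bench knowledge from a single laboratory, and it concerns that specific congener.

This request is for 6-OH-BDE 47, where conventional isotope dilution performs well. It makes no difference here whether the pentabrominated compound rearranges or its standards carry an isomer, because I am measuring a tetrabrominated congener against its own label.

So I will spike each weighed mud sample before extraction, run the usual sequence, and integrate the native peak that lines up with the labeled one. Native area over labeled area, read against standards processed the same way, gives the amount, which I divide by dry mass. For each pair, I will subtract the bare-mud concentration from the algal-bed concentration.

I will load the normal single-peak template unchanged and base the comparison on those eight differences.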